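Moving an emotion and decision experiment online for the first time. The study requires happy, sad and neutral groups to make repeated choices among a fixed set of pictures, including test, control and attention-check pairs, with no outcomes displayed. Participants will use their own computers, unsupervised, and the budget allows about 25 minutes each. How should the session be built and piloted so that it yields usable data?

Build it in jsPsych or Gorilla, recruit through Prolific, and randomise automatically. Allow three minutes for consent, a sound check and practice, four for a validated mood clip, twelve for choices, and four for debriefing and mood repair. Collect happiness and sadness ratings at baseline, after induction and after each block.

Mood fades within minutes, so give instructions first and add brief boosters between three choice blocks. Boosters may restore ratings while the effect on choices shrinks, so put test pairs in block one (about 30 trials), any overflow next, and most control and attention pairs later. Preload pictures, require fullscreen, randomise sides and within-block order, and log response times and tab switches.

Watch five people complete it, then pilot about 20 per group. Plot group differences in both mood and choices by block, and check that test pairs avoid floor and ceiling and the export supports your analysis. Preregister exclusions and the first-block contrast as primary, recruit 20% extra, and compare dropout across groups, since selective quitting undermines randomisation.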